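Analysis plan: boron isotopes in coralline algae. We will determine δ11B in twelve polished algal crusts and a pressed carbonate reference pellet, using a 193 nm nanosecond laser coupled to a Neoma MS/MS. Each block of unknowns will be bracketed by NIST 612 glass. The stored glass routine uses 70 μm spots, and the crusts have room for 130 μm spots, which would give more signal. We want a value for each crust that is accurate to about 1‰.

We will ablate the glass, crusts and pellet at one diameter, with the same fluence, repetition rate and mode. On this instrument, a carbonate beam wider than the glass beam raises δ11B, although plasma-loading models and experience with older spectrometers predict a fall. Pairing 130 μm with 70 μm would risk precise but high values.

The crust with the least boron will set the diameter. We will seek about 40 mV of 11B on 10^11 Ω amplifiers, starting within 50–80 μm at 4.5 J/cm² and 12 Hz. If the sample beam must grow, the glass beam will follow to within 10 μm, and we will recheck accuracy. The pellet will keep that diameter even if it ablates twice as fast as glass, because equal width gives less bias than equal ablated mass.

We will accept a session when measured minus accepted δ11B for the secondary standards lies within combined uncertainty, with no trend against signal or B/Ca. Evidence for the rise is limited and its slope varies, so mismatched analyses will be repeated instead of corrected.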